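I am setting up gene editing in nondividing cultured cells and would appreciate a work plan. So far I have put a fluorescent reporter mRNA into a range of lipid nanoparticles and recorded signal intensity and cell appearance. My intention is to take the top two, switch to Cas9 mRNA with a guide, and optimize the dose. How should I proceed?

A reporter signal is produced whenever a single short mRNA reaches the cytoplasm and is translated. It confirms delivery, and the treated wells can reveal toxicity. An edit demands more, since a long mRNA and a small guide must both be active in that cell. Your best editor could therefore lie outside your top two, even if it looks several times fainter. Such reversals are thinly documented and their cause is unsettled, so check directly.

Above all, carry the fainter, tolerated formulations into the editing round, keeping a variety of compositions. Give each the same payload of Cas9 mRNA and chemically modified guide, mixed 1:1 by mass. Begin at 125 ng total RNA for 20,000 cells in 100 µL, and include a reduced dose to separate candidates that saturate. Plate no fewer than three wells per condition.

Harvest for sequencing near the two-week mark, as an early harvest can understate editing. At each dose, divide each candidate's mean indel fraction by that of your reporter favorite, and weigh the ratio against viability. Commit once the advantage survives a new particle batch and an independent culture. If it does not, take the gentler or cheaper option.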